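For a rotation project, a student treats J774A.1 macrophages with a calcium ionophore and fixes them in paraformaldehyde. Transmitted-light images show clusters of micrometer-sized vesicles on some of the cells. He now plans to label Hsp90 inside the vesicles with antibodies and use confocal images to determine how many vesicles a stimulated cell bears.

Large vesicles remain fragile after fixation, and very little detergent can remove them while their parent cells stay put.

**1. How should he let antibodies in, and why is 0.1% Triton X-100 unsuitable?**

He should give the cells 8 minutes at room temperature in PBS with 0.0015% SDS and 0.0006% Triton, wash once without agitation, and use no detergent afterward. The routine solution contains about 170 times as much Triton. Detachment can already occur with 0.01% SDS and 0.004% Triton.

**2. Will his final count equal the number originally present?**

No, it will be an underestimate. Even careful immunostaining can carry away something like half of the vesicles, so he can claim only that the cells bore at least the number he sees.

**3. Can he simply double the count?**

He should not, because one half is a rough guide based on sparse evidence. He should image the stained cells in transmitted light, divide vesicles per cell by the value from his earlier images, and report that retained fraction beside his counts.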